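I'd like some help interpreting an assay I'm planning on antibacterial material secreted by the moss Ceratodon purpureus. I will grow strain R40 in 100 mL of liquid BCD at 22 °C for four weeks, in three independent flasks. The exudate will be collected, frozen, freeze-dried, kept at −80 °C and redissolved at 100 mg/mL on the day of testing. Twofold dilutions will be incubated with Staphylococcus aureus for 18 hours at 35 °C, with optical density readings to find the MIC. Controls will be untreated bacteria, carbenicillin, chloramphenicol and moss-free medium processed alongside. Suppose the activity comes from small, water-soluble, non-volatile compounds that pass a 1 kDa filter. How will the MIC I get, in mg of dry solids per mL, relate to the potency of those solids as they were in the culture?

Optical density responds to bacterial growth, so I'm asking what could change inhibition per milligram between flask and plate. Freezing and thawing could destroy activity, but that mainly affects folded proteins and larger assemblies. Compounds under 1 kDa have little such structure to lose, non-volatile ones stay behind during freeze-drying, and water-soluble ones should redissolve. About half the activity would have to disappear to shift the MIC by one dilution. That seems unlikely with dry storage at −80 °C and fresh reconstitution, for material that accumulated in water at 22 °C.

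Could something else give the signal? Concentrated BCD salts might slow growth in the top wells, but the processed moss-free medium tests that. If the moss secreted nothing active, I'd expect its exudate to behave much like that control at equal mass. The salts also contribute to the weight, but they were part of the solids in the culture too.

I expect your MIC to reflect the original potency of those solids faithfully, within the usual twofold resolution of the assay. It describes the whole dried mixture, including residual salts, so the active compounds themselves will have a lower MIC, in proportion to their share of the mass.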